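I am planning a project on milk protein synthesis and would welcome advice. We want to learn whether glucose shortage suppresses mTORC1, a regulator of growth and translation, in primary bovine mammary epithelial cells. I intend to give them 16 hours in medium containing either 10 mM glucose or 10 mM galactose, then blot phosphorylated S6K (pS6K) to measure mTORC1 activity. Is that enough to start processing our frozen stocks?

Thaw enough for one pilot, and add a condition with no sugar. My reason comes from mouse dendritic cells grown from marrow with GM-CSF and activated with lipopolysaccharide. In those cells, glucose withdrawal engages the energy sensor AMPK and stops mTORC1, yet galactose replacement produces neither change. Whether mammary cells follow suit is a question for your pilot. If they do, your two lanes would look alike despite a real sensitivity to glucose.

Wash the cells and give them 10 mM glucose, 10 mM galactose or no sugar for your full 16 hours. Use glucose-free medium with dialysed serum, and hold hormones constant. Add 20 nM rapamycin to another glucose well to show pS6K with mTORC1 inhibited. Confirm viability, then blot pS6K alongside phosphorylated acetyl-CoA carboxylase, which reports AMPK.

If pS6K stays high in both glucose-free conditions, test for residual glucose before calling the cells insensitive. If it drops equally, use galactose for that measurement. If the two conditions diverge, run the project on graded glucose concentrations with nothing substituted.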